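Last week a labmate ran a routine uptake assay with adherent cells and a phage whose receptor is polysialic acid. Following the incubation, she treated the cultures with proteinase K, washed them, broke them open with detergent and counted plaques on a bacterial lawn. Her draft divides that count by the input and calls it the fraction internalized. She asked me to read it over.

My main concern is that the draft assumes the enzyme destroyed everything outside the cells. Such phage can partly survive even concentrated protease, and each survivor carried into the lysate makes the same plaque as an internalized particle. Switching to low pH could damage the cells and still leave phage behind.

I recommended releasing the phage by occupying its binding sites, which does not require killing it. She should wash new cultures twice in medium and give them three changes of medium containing 1 mg/mL colominic acid, a soluble polysialic acid. Each change stays on for five minutes in the 37 °C incubator, and five PBS washes follow the last.

Every run also needs duplicate cells that go through all the same handling except lysis. Her numerator then becomes the lysate titer less the duplicate's titer. A duplicate that approaches the lysate means that stripping needs improving before any fraction is quoted.

Because this has been shown in only one system, I also suggested imaging fluorescent phage. The cell outlines should go dark while internal vesicles stay bright.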